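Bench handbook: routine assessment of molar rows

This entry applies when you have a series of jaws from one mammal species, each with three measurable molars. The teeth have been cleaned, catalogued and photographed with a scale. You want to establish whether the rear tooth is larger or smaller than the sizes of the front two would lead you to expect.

1. Record both length and area (length × width) on the same teeth. Widths can trend differently from lengths, reversing the verdict, and neither measure is known to be better.
2. For each measure, compute D = (M3 − 2M2 + M1)/M1 per jaw and bootstrap a 95% interval for its mean. Positive values mean larger than predicted.
3. State each direction with its measure. Drop that qualifier only if both intervals lie on the same side of zero. Evidence of reversal rests on one species, so yours may or may not show it.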